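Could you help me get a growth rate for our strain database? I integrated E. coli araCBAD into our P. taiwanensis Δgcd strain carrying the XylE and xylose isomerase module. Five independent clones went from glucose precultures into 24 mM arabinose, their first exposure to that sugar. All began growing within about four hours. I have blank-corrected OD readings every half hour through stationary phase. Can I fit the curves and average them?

Yes. A fitted rate can mislead when cultures start late and unevenly, because mutants that have lost a harmful component may have taken over. E. coli araE can cause that in this background, although results differ between labs. Your cassette lacks araE, and your clones started promptly together on first exposure, so the ordinary analysis applies.

Plot ln(OD) against time for each clone, check that the exponential stretches are straight and similar, and fit their slopes. Report the mean and standard deviation, with the lag and sugar concentration listed separately.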